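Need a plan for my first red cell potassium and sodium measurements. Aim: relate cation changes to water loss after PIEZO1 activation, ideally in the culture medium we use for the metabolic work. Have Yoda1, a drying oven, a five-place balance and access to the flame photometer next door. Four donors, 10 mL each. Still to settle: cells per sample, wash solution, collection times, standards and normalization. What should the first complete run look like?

I'd start with one fresh donor, comparing 1 µM Yoda1 with matched DMSO at 0.5, 3, 6 and 24 hours, plus a shared baseline. In RPMI with Albumax, water loss at this dose can take about 6 hours to show, probably because calcium is only about 0.4 mM. Your medium may differ, so let this donor set the times for the others.

Remove the buffy coat, wash, and suspend at 5% hematocrit in your medium at 37 °C. As a positive control, run a 30 minute pair in HEPES saline with 2 mM calcium, 4 mM potassium and glucose. For a faster run later, try 1 to 2 mM calcium or up to 15 µM Yoda1 (serum or albumin may weaken it), sampling at 10, 30 and 60 minutes.

At each time, take duplicate 2 mL samples for water and 1 mL samples for ions, using 3.3 mL of packed cells overall. Spin the water samples in predried, weighed tubes, remove all supernatant, weigh, and dry at 80 °C to constant weight. Leave these unwashed, since washing shifts water.

Spin the ion samples immediately and wash three times in ice-cold 107 mM magnesium chloride. Lyse in 4.5 mL deionized water, add 0.5 mL of 50% TCA, and clear by spinning. Use plastic and include a cell-free blank, because sodium contamination is the main trap. Make standards in 5% TCA spanning 0 to 1.5 mM potassium and 0 to 1 mM sodium.

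Normalize to dry mass, halving the paired pellet's weight for ions. Expect roughly 270 mmol potassium, 25 mmol sodium and 1.9 L water per kg at baseline. Plot water against sodium plus potassium, expecting about 6 to 7 mL lost per mmol.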